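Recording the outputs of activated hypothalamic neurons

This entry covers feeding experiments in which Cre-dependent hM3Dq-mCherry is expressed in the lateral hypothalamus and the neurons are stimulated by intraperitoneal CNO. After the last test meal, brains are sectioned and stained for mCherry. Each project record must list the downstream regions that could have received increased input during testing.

Listing only the regions with stained fibers can omit outputs, because the tag follows the receptor, while spikes triggered at the soma also travel down receptor-poor axons.

1. Co-express cell-filling GFP, because it labels axons independently of receptor trafficking.
2. Confirm that both labels occupy the same somata, so that the maps describe one population.
3. Compare both labels in every target using consistent staining and imaging, since evidence is limited and each fusion needs checking.
4. List all GFP-positive targets as potentially driven, because anatomy alone cannot show that release changed.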